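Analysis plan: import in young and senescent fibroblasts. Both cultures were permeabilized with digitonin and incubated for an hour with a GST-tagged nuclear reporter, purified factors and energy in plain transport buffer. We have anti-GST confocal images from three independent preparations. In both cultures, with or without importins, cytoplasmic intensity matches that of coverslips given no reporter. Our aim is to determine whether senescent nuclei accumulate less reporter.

We will quantify the existing images as usual and keep the buffer unchanged. For at least 30 cells per condition, we will measure background-corrected nuclear intensity, then compare cultures using preparations as replicates.

Import can look falsely weak when cargo remains stuck to cytoplasmic remnants after washing, and that is when 0.01% Triton X-100 in the reaction is useful. Here the cytoplasm is no brighter with reporter than without it, so there is no appreciable sticking to suppress. Adding detergent would require further integrity checks without improving the measurement.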